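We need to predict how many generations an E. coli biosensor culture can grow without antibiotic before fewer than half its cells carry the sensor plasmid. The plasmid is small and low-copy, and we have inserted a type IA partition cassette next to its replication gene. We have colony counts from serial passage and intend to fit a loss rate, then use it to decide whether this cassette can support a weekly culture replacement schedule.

Suppose a fraction p of plasmid-bearing cells' offspring lacks the plasmid each generation. If carriers and noncarriers grow equally fast, retention after g generations is R(g) = R(0) × (1 − p)^g. It follows that p = 1 − [R(g)/R(0)]^(1/g), and retention reaches one half at g = ln[0.5/R(0)] / ln(1 − p).

The forecast therefore depends on what sets p. With n copies distributed randomly at division, a given daughter receives none with probability (1/2)^n. Partition lowers that probability by separating copies. However, type IA ParB also spreads from parS and can silence nearby replication genes, reducing the copies available. These effects can cancel. Fitting the existing counts would describe that particular construct, but could badly understate the lifetime the cassette can provide.

To separate the effects, ParB must still load at parS while being kept off the backbone. Terminators stop transcription rather than spreading, and distance is uncertain protection against a protein that travels kilobases. A tightly bound protein on each side can serve as a barrier, which leads to the following procedure.

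1. Confirm that the empty vector is quickly lost in the sensor host.
2. Enclose the full operon, its promoter and parS between two symmetric, high-affinity lac operators. Leave the origin, replication genes, marker and sensor reporter outside.
3. Add lacIq to the plasmid and omit lac inducers. An unoccupied operator blocks nothing, so the whole argument depends on abundant LacI.
4. Passage three independent cultures each of the empty and cassette-bearing vectors, with and without lacIq, in antibiotic-free medium.
5. At 0, 20 and 40 generations, calculate R as plasmid-bearing colonies over all colonies on nonselective plates.
6. Look for lacIq-dependent stabilization and check copy number by qPCR, since the barrier rests on sparse, indirect evidence.
7. Estimate p for the construct you will actually use, and compare its predicted lifetime with a week's generations. If the two sampling intervals give clearly different rates, measure the full week instead of extrapolating.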